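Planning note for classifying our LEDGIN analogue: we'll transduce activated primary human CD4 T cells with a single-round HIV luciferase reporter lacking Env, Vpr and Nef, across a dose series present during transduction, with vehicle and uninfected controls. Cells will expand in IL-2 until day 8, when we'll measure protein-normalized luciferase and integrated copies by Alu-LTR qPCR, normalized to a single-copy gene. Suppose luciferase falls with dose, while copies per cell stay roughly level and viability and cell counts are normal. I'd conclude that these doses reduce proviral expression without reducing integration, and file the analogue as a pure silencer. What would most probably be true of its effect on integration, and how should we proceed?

Unintegrated DNA could hide a fall in integration, but Alu-LTR PCR selects against it and eight days of expansion should dilute it. General toxicity is an unlikely explanation for the luciferase decline, given normal counts and protein normalization. LEDGINs can also redirect integration away from gene-rich, Alu-rich regions, but that would tend to lower the measured copies, so it does not readily explain a level result.

The remaining issue is timing. Copies on day 8 represent initial integration only if cells carrying proviruses survive and divide equally across treatments. That is a fair approximation for an inert vector in a robust cell line, but less secure for an HIV reporter in activated primary T cells. Removing Env, Vpr and Nef eliminates major sources of harm, yet such reporters ordinarily retain Tat, Gag-Pol and other viral products. Strongly expressing cells may still die or be outgrown.

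Vehicle cultures could therefore start with more proviruses and lose many of them, while treated cultures start with fewer, quieter proviruses and retain them. The copy numbers would converge. Bulk viability and counts could look normal throughout, particularly if only a minority of cells were transduced. This possibility fits the mechanism, because disrupting the interaction between integrase and LEDGF is expected both to reduce integration and to redirect the remainder toward less active sites.

The more probable reading, held with moderate confidence, is that the analogue does reduce integration and that the late measurement conceals it. Reduced expression from the remaining proviruses may well be real too, but the label of pure silencer should wait. Repeat the dose series with Alu-LTR measurements at about 48 hours as well as day 8, including a raltegravir control to establish background from unintegrated DNA. An early dose-dependent deficit that later closes would indicate masked inhibition, whereas level copies at both times would support the proposed classification.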